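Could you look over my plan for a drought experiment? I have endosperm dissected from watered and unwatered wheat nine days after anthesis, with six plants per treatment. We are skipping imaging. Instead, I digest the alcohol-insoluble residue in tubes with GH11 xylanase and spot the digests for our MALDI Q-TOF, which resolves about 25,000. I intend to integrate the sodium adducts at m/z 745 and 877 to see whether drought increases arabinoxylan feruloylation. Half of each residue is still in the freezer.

Endosperm this young contains heavily acetylated arabinoxylan with very little ferulate, whether you digest it on a slide or in a tube. Its acetylated products at 743 and 875 have M+2 isotopes about 0.01 Da from your analytes and can easily outweigh them. You would need nearly three times your resolving power to tell them apart, so a drought effect on acetylation could pass for one on feruloylation. I would proceed as follows.

1. Obtain an acetylxylan esterase, for example from family CE6, and verify that it releases no ferulate from a feruloylated standard. Avoid saponification, which cleaves both esters.
2. Split each frozen residue. Digest one portion with xylanase plus esterase and the other with xylanase only, using enzymes desalted into water.
3. Titrate the esterase until no 42 Da series remains, since doses for tubes need their own optimization.
4. Accept spectra in which 743 and 875 have disappeared but 745 and 877 survive.
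5. Compare treatments by the feruloylated-to-nonferuloylated ratio in the double digests, treating it as a relative index. The single digests show whether acetylation also changed.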